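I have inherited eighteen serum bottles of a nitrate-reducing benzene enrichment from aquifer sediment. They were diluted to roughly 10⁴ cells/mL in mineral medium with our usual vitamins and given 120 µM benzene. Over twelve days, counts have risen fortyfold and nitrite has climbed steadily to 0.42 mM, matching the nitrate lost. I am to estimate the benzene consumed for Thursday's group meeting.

Dividing by 15 would give 28 µM, but that assumes benzene supplied the electrons. After such a dilution, other community members can grow first, apparently on the vitamins, and make this much nitrite with benzene untouched. Degradation tends to arrive as nitrite accumulation slows, and mine has not slowed. On Thursday I will report nitrate-reducing activity, with probably little or no benzene consumed.

To get a real number, I need gas chromatography on every bottle, because replicates can start weeks apart. I will also set up uninoculated, benzene-free and vitamin-free controls. The vitamin explanation rests on timing alone, but similar nitrite without benzene would point to other donors.

For each bottle, I will plot nitrite against nitrate consumed, find where the slope drops below one, and check that benzene loss begins there. Subtracting background will not rescue the conversion, since so little nitrite accumulates later that I could underestimate consumption severalfold.

Then I will group bottles by degradation stage and follow likely degraders, multiplying their copy-number-corrected 16S fractions by total counts.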